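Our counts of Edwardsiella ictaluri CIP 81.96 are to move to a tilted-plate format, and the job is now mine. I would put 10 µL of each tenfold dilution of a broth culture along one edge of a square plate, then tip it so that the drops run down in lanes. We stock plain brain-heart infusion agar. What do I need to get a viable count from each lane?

I need separate colonies, and this strain gives patches when spotted on that agar. Bovine liver catalase at 100 U/mL makes those spots countable. I don't know that lanes behave like spots, but if they do, mine will be unreadable.

I'll split one agar batch, add filter-sterilized catalase to half at 45–50 °C, and dry both sets equally. One dilution series goes on both, to be read after a night at 30 °C and at 48 hours. If catalase improves separation or numbers, I'll adopt it. If separate colonies are equally numerous, I'll keep plain agar.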